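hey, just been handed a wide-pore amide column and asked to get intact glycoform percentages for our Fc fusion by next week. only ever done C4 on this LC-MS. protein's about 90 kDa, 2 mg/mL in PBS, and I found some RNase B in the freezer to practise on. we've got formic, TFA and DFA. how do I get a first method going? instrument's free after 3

Start with 0.1% DFA in both water and acetonitrile, at 0.2 mL/min (2.1 mm column) and 60 °C. TFA resolves better but costs MS signal.

- At 3, equilibrate with 20 column volumes of 85% acetonitrile. Water is now your strong solvent, so keep the weak wash organic.
- Drop to 70% over a minute, then to 50% over 20. Re-equilibrate for ten column volumes.
- Repeat 0.5 µL injections of RNase B (2 mg/mL) until its five glycoforms look reproducible.
- Inject 0.5 µL of your protein neat, diverting the salts to waste, then flatten the gradient around it.

Deconvolute across the whole elution window for percentages, since glycoforms separate. If the spectrum is too crowded, reduce with DTT, then try sialidase. Released glycans are the fallback, though they lose the intact pairing.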